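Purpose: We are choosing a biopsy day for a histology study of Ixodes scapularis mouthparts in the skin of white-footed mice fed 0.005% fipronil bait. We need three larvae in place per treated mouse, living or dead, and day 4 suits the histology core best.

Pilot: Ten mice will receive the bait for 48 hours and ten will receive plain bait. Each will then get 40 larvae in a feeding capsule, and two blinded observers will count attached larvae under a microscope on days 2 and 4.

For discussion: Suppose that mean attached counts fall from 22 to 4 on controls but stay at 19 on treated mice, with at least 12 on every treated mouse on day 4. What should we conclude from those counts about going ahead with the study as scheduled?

An attached count tells us that a larva is still fixed to the skin, whether it is feeding, paralysed or dead. On controls, a fall from 22 to 4 is what we would expect as larvae engorge and drop off around days 3 and 4. On treated mice, the likeliest reason for a steady 19 is that fipronil kills or disables them before they finish, leaving them anchored by the barbed hypostome. The higher count would therefore be no evidence that the bait had failed, although it would not prove that the larvae were dead either.

That ambiguity would matter in an efficacy trial, but we need mouthparts in skin and have said that living or dead larvae will do. Attachment is the very thing we need to count. Loose carcasses retained in the capsule could inflate a casual tally, but two blinded observers scoring attachment under a microscope are unlikely to mistake enough of them to turn fewer than three into twelve. Nor is the mean hiding a poorly infested animal, since every treated mouse has at least four times what we require.

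Dead larvae might be groomed off an unprotected mouse, so the result applies to the capsule arrangement we piloted. Some could also come loose during biopsy or processing, but even our worst mouse could lose three quarters of its larvae and still meet the target. The low control count does not affect a requirement set for treated mice, and because we counted on day 4 itself, we are not extrapolating from an earlier time.

With those counts, we could be quite confident of having enough larvae in place on each treated mouse, even while being less sure how many were alive. We should go ahead with the day 4 biopsies as scheduled.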